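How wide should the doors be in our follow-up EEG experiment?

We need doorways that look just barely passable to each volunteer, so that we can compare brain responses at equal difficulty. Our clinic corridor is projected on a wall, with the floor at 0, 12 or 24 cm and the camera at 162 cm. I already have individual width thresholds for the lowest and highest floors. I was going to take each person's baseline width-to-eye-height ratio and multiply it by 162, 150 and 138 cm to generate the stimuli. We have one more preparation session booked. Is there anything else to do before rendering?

Best answer: Those multiplications could make your raised-floor doors too narrow, leaving a difficulty difference in your EEG contrast. They assume that people see their eye level at the vanishing point. It can be considerably higher or lower, and it can creep upward with the floor, offsetting up to about half of the lift. Use your spare session to find the height each volunteer actually experiences in all three corridors.

1. Run the width judgments first, adding the middle floor. Use the posture and viewing position you will use for EEG, and keep them for what follows.
2. Present the corridors in random order with a constant 90 cm door. Ask the volunteer to put a fine horizontal line at their own eye level in the scene.
3. Collect six to ten adjustments for each corridor, half beginning at the upper edge and half at the lower, and average them. Add blank-screen trials to catch a general placement bias.
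4. On the wall, measure h from the bottom of that corridor's door to the average line. Compute H = hD/d, where D is the door's simulated distance and d is the distance from eyes to wall. Separately note where the line falls relative to the vanishing point, since a shrinking H can hide a rising eye level.
5. Divide each threshold A by the corresponding H, in matching units. Do likewise with 162, 150 and 138 cm.
6. Compare both sets of ratios across floors within volunteers, with confidence intervals. Also calculate (ΔA/A)/(ΔH/H), using baseline values for A and H, and repeat with geometric height. Complete scaling gives one.

If A/H is convincingly stable, multiply each person's mean ratio by their H for each corridor to get your widths. Don't assume it will be, because subjective scaling has only modest support and cues like floor texture may contribute. If both ratios drift, use the directly measured thresholds. Either way, give both ratios in your paper.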